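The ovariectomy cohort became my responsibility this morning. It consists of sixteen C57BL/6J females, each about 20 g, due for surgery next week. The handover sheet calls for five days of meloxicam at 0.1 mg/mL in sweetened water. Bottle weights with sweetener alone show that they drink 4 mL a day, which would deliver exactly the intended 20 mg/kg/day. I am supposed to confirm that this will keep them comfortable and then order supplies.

I cannot approve this from the daily total. These mice will drink mainly after dark, and meloxicam's half-life is about 2.3 hours. Without intake, 0.5^(hours ÷ 2.3) leaves 16% after six hours and 3% after twelve, so daytime levels will probably drop below the estimated therapeutic range. That range comes from dogs and cats, which makes daytime pain plausible but unproven.

The gut risk decides it for me. Five days at this dose can cause intestinal injury and serious illness, especially in females. A stronger solution would add risk, and preloading would not bridge the day.

I will ask our veterinarian about carprofen in the water, with separate cover for surgery and early recovery. A single 5 mg/kg subcutaneous meloxicam injection would supply only about six hours.

If the replacement is untested, I will check plasma at lights-on and lights-off, early and late in treatment, along with stomach and small-intestine histology. I will also confirm relief after ovariectomy, using treated, unoperated females to separate drug effects from pain.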